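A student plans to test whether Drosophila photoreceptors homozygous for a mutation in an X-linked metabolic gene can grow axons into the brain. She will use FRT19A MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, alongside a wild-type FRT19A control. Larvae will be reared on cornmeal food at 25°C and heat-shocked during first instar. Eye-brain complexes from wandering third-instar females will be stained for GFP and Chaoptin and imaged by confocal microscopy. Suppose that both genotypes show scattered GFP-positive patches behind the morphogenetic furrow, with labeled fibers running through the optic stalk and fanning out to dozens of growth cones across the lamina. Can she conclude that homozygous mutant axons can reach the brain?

The conclusion requires that the labeled cells be homozygous mutant photoreceptors and that the fibers in the brain belong to them.

In the standard FRT19A arrangement, Tub-Gal80 lies on the homolog opposite the mutation. Mitotic recombination in a heterozygous female produces a daughter cell with two mutant copies and no Gal80, allowing GFP expression. General failure of repression could label heterozygous cells, but GMR-Gal4 would then light up the whole field behind the furrow. Scattered patches are the pattern expected of true clones.

The fibers could mislead if they came from another source. Bolwig's nerve also crosses the optic stalk and expresses Chaoptin, but it is a compact bundle of about a dozen axons ending in the larval optic neuropil. It cannot account for dozens of growth cones spread across the lamina. Neighboring nonmutant photoreceptors stain for Chaoptin too, but they retain Gal80 and lack GFP. Labeled fibers running through the stalk from a disc containing labeled clones are therefore attributable to those clones, and the lamina is part of the brain's optic lobe.

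The strongest remaining concern is that mutant cells might still benefit from the gene's activity. Wild-type RNA or protein can persist after recombination, although several days of growth and division following a first-instar heat shock should dilute it considerably. Surrounding cells or the food might also supply a missing metabolite. These possibilities would matter for a claim that the gene's function is dispensable for axon growth. Here, they would only explain how homozygous axons managed to arrive. Likewise, some axons might stall, mistarget or later degenerate without contradicting the observation that many reached the lamina.

There is thus little risk in the claim as worded. She can conclude that homozygous mutant photoreceptor axons can reach the brain in these mosaic larvae.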